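Dear student,

Seeing extra Neanderthal ancestry where chromosomes rarely recombine, a hurried reader might announce that selection favoured it. At fine scales, the excess probably arises because inherited stretches are longer there, and so easier for software to detect.

Yeast offers a similar trap. Mutants that add little volume before committing to division seem to have lost a brake, yet slow growers add less in a perfectly normal time. Each score gives credit for something it was never meant to count.

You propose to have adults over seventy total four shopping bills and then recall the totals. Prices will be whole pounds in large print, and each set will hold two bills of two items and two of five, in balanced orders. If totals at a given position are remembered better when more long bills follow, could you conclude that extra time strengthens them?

Your recall score may also count something unintended. Like segment length or growth rate, the size of a total's own bill differs between your groups. With only two long bills available, totals followed by both must come from short ones. If those totals are easier to keep, you could report strengthening where there is really forgetting.

Children do recall multi-step answers worse, even with position balanced and although the wait starts only when the sum is finished. Subtotals may get in the way. For older adults this is only a suspicion, so please measure the cost directly. Choose each bill's length independently, letting the number of long bills vary. Compare long-bill and short-bill totals at the same position with the same number of long bills to follow. If the cost carries over, the long-bill totals should fare worse. Then test your delay effect among totals matched on both position and their own bill's length.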